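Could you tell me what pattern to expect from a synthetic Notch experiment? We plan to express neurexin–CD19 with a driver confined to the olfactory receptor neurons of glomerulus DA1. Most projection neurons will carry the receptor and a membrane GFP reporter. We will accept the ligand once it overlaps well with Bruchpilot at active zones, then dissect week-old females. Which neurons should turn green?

Most people would worry about stray driver expression, but yours is confined to one class. I'd look instead at your acceptance test, which approves a tool on appearance when you need it to perform. Something can look right and still fail a stricter demand, because looking right asks less of it. Pancreatic progenitors grown from stem cells, for instance, can display both standard identity markers yet yield few insulin-making cells, possibly because their patterning is altered.

Your Bruchpilot overlap is the identity marker, and selective labelling is the yield. It shows that plenty of ligand reaches synapses, without showing that the rest is harmless. So expect DA1 projection neurons, but be prepared for extras that would inflate your partner list.

Neurexin fusions can label uniglomerular neurons of other glomeruli even when enrichment is convincing, probably by signalling at nonsynaptic contacts. I can't give you a frequency, and findings differ among labs, so measure it. Cross in synaptobrevin and syndecan ligands too, since these can give glomerulus-specific labelling. For each, count green uniglomerular neurons with dendrites outside DA1, keeping multiglomerular cells in a separate tally. Choose a ligand that labels DA1 neurons and gives no more mismatches than driverless siblings do, however untidy its staining looks.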